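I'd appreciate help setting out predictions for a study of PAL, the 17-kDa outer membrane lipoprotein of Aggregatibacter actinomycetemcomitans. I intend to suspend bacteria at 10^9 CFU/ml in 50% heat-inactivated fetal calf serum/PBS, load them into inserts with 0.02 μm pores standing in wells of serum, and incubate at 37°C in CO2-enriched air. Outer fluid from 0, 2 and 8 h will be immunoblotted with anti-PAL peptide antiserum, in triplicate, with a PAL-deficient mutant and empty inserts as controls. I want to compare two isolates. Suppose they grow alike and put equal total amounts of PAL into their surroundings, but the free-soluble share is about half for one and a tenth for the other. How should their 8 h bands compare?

Let's follow PAL from the cell to the band. Both isolates release the same amount, say 100 units. One puts out 50 as free-soluble protein and the other 10, with the remainder presumably in outer membrane vesicles or fragments. Next comes the 20 nm pore. Vesicles are mostly tens to hundreds of nanometres across, so they stay inside with the bacteria, while a 17-kDa protein or small complex can diffuse through. The outer fluid therefore samples the 50 and the 10.

Could the smallest vesicles slip through? If a tenth of the vesicular PAL crossed as readily as free PAL, we would have 55 against 19, or about threefold. But particles close to the pore size diffuse through very poorly, so we expect much less leakage than that.

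Where else could the free PAL go? Its lipid anchor may bind albumin, serum lipoproteins or the insert. Albumin and HDL are small enough to pass, whereas larger lipoproteins would hold some back. Diffusion may also be incomplete at 8 h, and the well dilutes whatever arrives. These losses weaken both bands, but with the same serum, inserts and volumes they should remove similar fractions. To erase the difference, recovery would have to be five times better for one isolate, and nothing here suggests that.

Finally, we load the gel. Abundant serum protein limits the loading volume, so the weaker band could approach the detection limit, while overexposure would compress the ratio. A dilution series of the stronger sample checks both.

So we predict a clearly stronger 8 h band from the isolate with half its PAL free-soluble, roughly fivefold on a linear blot, assuming similar release timing and a conserved peptide epitope. The 0 h, mutant and empty-insert samples should be blank. That difference would reflect the soluble share even though total release is equal.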